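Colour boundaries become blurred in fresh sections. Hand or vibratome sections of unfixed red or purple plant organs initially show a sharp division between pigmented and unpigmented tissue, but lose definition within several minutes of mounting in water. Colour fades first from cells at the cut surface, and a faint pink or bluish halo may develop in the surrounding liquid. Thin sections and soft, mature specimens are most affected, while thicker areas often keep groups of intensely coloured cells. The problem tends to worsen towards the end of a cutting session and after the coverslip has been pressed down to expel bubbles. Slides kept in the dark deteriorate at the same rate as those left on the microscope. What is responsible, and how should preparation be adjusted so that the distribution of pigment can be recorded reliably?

Water-soluble pigment is leaking from damaged vacuoles. It is usually anthocyanin, or betalain in beet and its relatives. Cut cells empty into the mountant, where anthocyanin may turn bluish or fade as it leaves the acidic sap. Thick areas keep their colour because they contain intact cells, while a dulling blade and coverslip pressure rupture more. Equal deterioration in darkness rules out photobleaching.

Preparation should aim to keep cells whole and record them quickly:

- Cut sections thick enough to include at least one intact cell layer. Start at 100 to 150 µm, increasing to 200 to 300 µm or more for large-celled, ripe tissue.
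- Change the blade edge every few specimens and slice without pressing. On a vibratome, use a slow advance and support soft material in 4 to 5% low-melting agarose.
- Cut and mount in cool, roughly isotonic medium, since plain water can burst weakened cells. Start with 0.3 M mannitol or sorbitol, reducing it if protoplasts shrink from the walls and increasing it for sugary fruit.
- Rinse for a few seconds in that medium so that released pigment cannot tint neighbouring tissue.
- Rest the coverslip on spacers, such as tape or coverslip strips, and lower it at an angle. Leave any small bubbles.
- Set exposure and white balance beforehand, then cut one section at a time and photograph it within a minute or two.
- Avoid alcohol, fixatives and clearing agents, which release or extract the pigment.

To check the method, photograph a section immediately and again at two, five and ten minutes. A stable boundary with no halo defines the usable window. Colourless cells may simply have emptied, so afterwards draw in about 0.8 M sorbitol. Those that plasmolyse are intact and can be scored as unpigmented.

If the tissue is too soft to survive sectioning, photograph the freshly cut, lightly blotted face of a thick slab in reflected light. For surface pigment, an epidermal peel often works better than a section.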